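The ATP trace stays flat when acid is added to starved Zymomonas bacteria lacking ATP synthase's catalytic part. Subtracting it credits the synthase with the entire normal rise, although the mutant's other routes to ATP are also inexplicably weak.

Similarly, an influenza polymerase mutant unable to bind RNA caps moves unusually fast in the nucleus, probably partly because it also loses hold of a host enzyme. Each experiment assigns a compound defect to a single function.

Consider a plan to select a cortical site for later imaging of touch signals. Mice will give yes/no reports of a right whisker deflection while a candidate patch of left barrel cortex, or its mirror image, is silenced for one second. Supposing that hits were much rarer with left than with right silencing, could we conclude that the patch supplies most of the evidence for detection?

This defect could also be compound. Sensory evidence is the target, as the synthase and cap binding were, but balance between hemispheres is lost too. Probably for that reason, contralateral silencing can make "no" more likely and ipsilateral silencing "yes". A minor contributor could thus appear indispensable.

The effect is not found consistently across laboratories, so test for it before choosing the site. Silence each patch alone and both simultaneously, at matched light per site, across amplitudes including zero. Imbalance predicts opposite departures from laser-off false-alarm rates that cancel bilaterally. Given cancellation, judge the patch by the sensitivity lost under bilateral silencing.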